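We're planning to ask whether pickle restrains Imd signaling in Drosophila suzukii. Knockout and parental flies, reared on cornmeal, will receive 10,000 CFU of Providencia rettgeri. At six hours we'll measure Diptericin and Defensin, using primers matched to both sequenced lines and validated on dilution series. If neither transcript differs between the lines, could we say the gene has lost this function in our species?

Primer mismatch would be most people's first thought, but your sequencing and dilution series dispose of it.

The harder issue is inferring that a brake does nothing from outputs under strong, mixed stimulation. One output may have no range left, while another may be sustained through a route the brake doesn't control. Diptericin could be the first kind and Defensin the second, so you might report an evolutionary loss that never occurred.

In D. melanogaster, this very challenge can leave both unchanged by Pickle loss while Attacin D (AttD) goes up. The Diptericins are possibly saturated. Defensin depends on Imd alone with Listeria but also on Toll with P. rettgeri, which probably hides Pickle's selective repression of Relish-only transcription.

Results are mixed among labs, and extending them to D. suzukii is conjecture, so check before making the claim. Add its AttD counterpart, unchallenged controls and a weaker dose. If possible, confirm that AttD induction fails without Relish, persists without the Toll ligand Spätzle, and exceeds infected parental levels without Pirk. Only a transcript that passes would make an unchanged result informative.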